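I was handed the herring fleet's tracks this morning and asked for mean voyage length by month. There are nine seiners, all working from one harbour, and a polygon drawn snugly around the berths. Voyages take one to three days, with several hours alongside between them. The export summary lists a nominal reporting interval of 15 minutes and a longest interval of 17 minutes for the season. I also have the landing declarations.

Could a harbour visit slip past the polygon? That happens when a transmitter goes quiet on the way in and resumes on the way out, making two voyages look like one. I would then need to reconstruct the stop from steaming times and landings.

Here, though, the longest interval is 17 minutes, and a stop lasting hours cannot fit inside that. Every visit is on record, and the polygon edge is practically the dock. I'll pair each exit with the following entry, subtract the timestamps and average by month.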